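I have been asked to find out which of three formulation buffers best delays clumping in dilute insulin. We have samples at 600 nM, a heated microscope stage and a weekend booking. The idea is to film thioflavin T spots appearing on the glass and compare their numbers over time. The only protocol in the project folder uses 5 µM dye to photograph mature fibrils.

I should start at 1 µM dye and settle on the least that lets me see particles. The folder's recipe stains material that has already formed, whereas my dye will sit alongside assembling protein. In that situation, 10 µM is enough to inhibit dilute p53, so I could end up crediting a buffer for the dye's effect. Insulin may behave differently. I'll therefore incubate it with 0, 0.5, 1, 5 and 10 µM, top everything up to the same level at the end, and require counts, areas and brightness to agree with the zero sample.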